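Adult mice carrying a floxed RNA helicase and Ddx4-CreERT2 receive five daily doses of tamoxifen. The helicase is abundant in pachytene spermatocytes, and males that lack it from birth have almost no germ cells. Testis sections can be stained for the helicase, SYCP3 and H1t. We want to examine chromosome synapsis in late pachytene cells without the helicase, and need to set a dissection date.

Start with what produces the cells on a slide. Let C be the late pachytene count per control tubule. Let p(t) be the fraction that would lack helicase on day t if losing it were harmless. Because degradation needs no cell division, p can rise within days, levelling off below one because some cells escape deletion.

Let s(t) be the share of those deficient cells actually present, after death and failed replacement. Assuming escapers develop normally, each tubule holds Cps negative cells and C(1 − p) positive cells. Hence the total count N, negative fraction f and usable yield Y are:

N = C(1 − p + ps)

f = ps / (1 − p + ps)

Y = Nf = Cps

Initially s is near one, so f rises with p. Once p levels off, any decline in s lowers all three quantities. As s approaches zero, f does too, however efficient deletion was. Waiting weeks can therefore leave only escapers. We need p high while s remains near one, which gives the procedure.

1. Sample 0, 2, 4, 6 and 8 days after dosing ends, with tamoxifen-treated controls. Favor the first three dates if mice are limited.

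2. Measure N and C on sections, using peanut agglutinin for staging and SYCP3 with H1t for identity. Spreads cannot supply these counts, and blots mix depletion with cell loss.

3. Measure f by helicase co-staining, separately in pachytene and zygotene, and calculate Y.

4. Choose the first day when most late pachytene cells are negative and N is near C. Verify depletion in each subsequent mouse.

5. Locate death with TUNEL. Falling N and f despite negative zygotene cells suggest death or upstream arrest.

The equations do not supply the rates, so extend sampling if N holds while f climbs. Finally, pachytene lasts about a week. If day 0 zygotene cells retain helicase and normal RPA2 foci, late pachytene defects on day 2 probably concern the maintenance of synapsis.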